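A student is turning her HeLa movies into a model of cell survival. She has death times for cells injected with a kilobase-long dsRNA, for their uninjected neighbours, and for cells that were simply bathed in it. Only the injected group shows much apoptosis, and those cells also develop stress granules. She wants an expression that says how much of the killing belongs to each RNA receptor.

Setting the endosomal term to zero would misassign deaths to PKR. Bathed cells retain cFLIP, which restrains caspase 8, whereas injected cells lose it through PKR's translation block and become vulnerable to their own endosomal TRIF signalling.

Let E be fractional survival with external RNA and P with drug-activated PKR alone. Independent risks multiply, predicting E × P together. In HeLa, that is roughly 1 × 0.5, yet joint stimulation leaves almost no survivors. She must therefore measure the combination, check that TRIF deletion removes the shortfall, and repeat her injections without TRIF.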